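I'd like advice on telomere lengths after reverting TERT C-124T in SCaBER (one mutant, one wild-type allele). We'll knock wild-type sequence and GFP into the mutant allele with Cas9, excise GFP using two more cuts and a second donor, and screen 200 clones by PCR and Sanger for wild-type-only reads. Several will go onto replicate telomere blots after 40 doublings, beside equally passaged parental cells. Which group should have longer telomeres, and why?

C-124T creates a binding site for the ETS factor GABP, so the mutant allele probably supplies most of SCaBER's TERT. Reverting it should lower telomerase, but the editing steps have effects of their own.

Your two excision cuts can also delete or rearrange the promoter. If that removes a primer site, or a retained cassette prevents amplification, the untouched allele alone gives a wild-type-only read. This is a realistic outcome, and such clones would probably have short telomeres too. It threatens the explanation more than the direction, so confirm two intact copies by copy-number PCR and long-range PCR, ideally across a heterozygous marker.

The GFP cassette may also disrupt the active allele while it is present, shortening telomeres before reversion is complete. A brief intermediate stage should contribute less than the following 40 doublings, and an early sample from each finished clone will separate the two.

Finally, cloning captures one cell's telomere lengths, whereas the parental culture averages many. Founder differences can reach a kilobase or so, enough to obscure the effect in one clone, but are unlikely to reverse it across several.

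I expect the parental cells to have longer telomeres, because they retain mutation-driven TERT expression. As a rough estimate, a net loss of 25 to 50 base pairs per doubling would leave revertants 1 to 2 kb shorter, though residual telomerase could stabilise them sooner. They may also grow more slowly, so match the groups by population doublings.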